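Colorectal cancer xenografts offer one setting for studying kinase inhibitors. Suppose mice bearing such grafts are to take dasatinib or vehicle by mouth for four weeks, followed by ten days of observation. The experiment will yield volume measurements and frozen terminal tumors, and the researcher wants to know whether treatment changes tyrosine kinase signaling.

Rejecting these tumors on half-life grounds could waste useful material, since in patient-derived triple-negative breast xenografts, dasatinib's targets stay less phosphorylated one to three weeks after dosing. For this different tumor and regimen, keep everything and immunoblot a few samples beside vehicle tumors of similar size. Probe Src phospho-Y419, total Src, and both forms of one substrate.

If the phospho-to-total ratios drop, proceed to phosphotyrosine profiling. If the totals drop in step with the phosphorylated forms, investigate protein abundance and cell composition. If nothing drops, collect new tumors within hours of a dose.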